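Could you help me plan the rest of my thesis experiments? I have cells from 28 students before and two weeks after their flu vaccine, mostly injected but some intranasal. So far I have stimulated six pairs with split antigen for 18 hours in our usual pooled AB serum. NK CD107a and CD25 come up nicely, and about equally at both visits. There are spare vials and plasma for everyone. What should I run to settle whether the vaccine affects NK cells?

Similar visits are what I would expect even with a working vaccine. Your serum gives every well the same anti-influenza IgG, which already drives both markers. Nor does flat CD25 exclude T cell help: its induction needs IgG and type I interferon, while neutralizing IL-2 has no detectable effect.

First, let the antibody vary. Put each student's baseline cells into their own earlier and later plasma, with and without split antigen, and read background-subtracted CD107a at six hours. Keep the routes apart, because gains are seen after intramuscular but not intranasal vaccination. Other labs have mixed results, sometimes a fall, so establish the direction yourself and recheck it at 18 hours.

Next, ask whether the cells changed. Deplete part of your serum lot on protein G, sterile-filter it, and verify depletion by influenza ELISA. Run both visits for 18 hours in 10% intact and 10% depleted serum, adding monensin and brefeldin A at hour 15. Compare antigen-induced IFN-γ between visits within each medium. It should survive depletion and drop with anti-IL-2 relative to an isotype control. Finally, group students by cytomegalovirus serostatus, since carriers show little boost and can dilute the average.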